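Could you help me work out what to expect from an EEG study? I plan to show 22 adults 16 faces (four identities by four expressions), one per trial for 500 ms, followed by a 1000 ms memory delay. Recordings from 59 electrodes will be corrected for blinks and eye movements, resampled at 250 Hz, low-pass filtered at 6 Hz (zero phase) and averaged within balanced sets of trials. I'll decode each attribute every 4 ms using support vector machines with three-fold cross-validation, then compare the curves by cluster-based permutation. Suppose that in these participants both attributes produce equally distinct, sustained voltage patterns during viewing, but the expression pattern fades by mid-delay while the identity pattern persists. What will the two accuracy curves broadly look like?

Both curves should start at chance (25%), rise within roughly the first 100 to 200 ms, and stay at similar levels during viewing. After the face disappears, expression accuracy should decline to about chance by mid-delay, around 1000 ms after onset, while identity stays above chance. If the gap is large relative to variation among participants, the permutation test should find an identity advantage in the later delay.

This follows because accuracy tracks how separable the scalp patterns are relative to noise. Both attributes have four classes and come from the same balanced trials, so equally distinct patterns should decode about equally well.

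Could the 6 Hz filter produce or hide that divergence? It blurs timing by roughly 100 ms and removes fast activity, but your patterns are sustained and differ over many hundreds of milliseconds. Both attributes also receive identical filtering. It will round the transitions and may make the initial rise look slightly early, while leaving the shared plateau and later separation intact.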